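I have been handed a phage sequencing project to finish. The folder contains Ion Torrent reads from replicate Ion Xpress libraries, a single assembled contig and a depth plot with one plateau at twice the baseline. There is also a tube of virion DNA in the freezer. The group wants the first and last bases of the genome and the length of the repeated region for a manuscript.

Above all, I need to Sanger-sequence off both ends of the DNA in that tube. The existing reads only show where library fragments stop. If terminal pieces dropped out, the edge peaks and plateau would shrink together, and the replicates could agree on the wrong answer. Even one perfect end could leave the other some 75 bp short.

So I will use the reads to place primers. After confirming that reads bridge the contig ends, I will calculate next-100-bp over previous-100-bp mean coverage. I want a maximum above 1.8, then a minimum below 1/1.8, each with one window above 1.8 times the genome mean. The strongest nearby edge peaks become my candidates.

My primers will face outward from 150–250 bp inside the repeat. Where each trace halves and gains an untemplated A, I will take the previous base as the end, then recompute the length.

Meanwhile, my draft will say "approximate ends" and "likely minimum length". The 75 bp figure has too little behind it to serve as a correction or limit.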